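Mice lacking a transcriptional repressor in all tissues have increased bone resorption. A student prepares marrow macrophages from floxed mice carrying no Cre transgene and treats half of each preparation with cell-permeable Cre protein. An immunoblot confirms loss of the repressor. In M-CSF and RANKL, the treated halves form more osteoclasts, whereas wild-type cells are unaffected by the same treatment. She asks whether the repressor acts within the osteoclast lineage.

**What would a hasty verdict get wrong?** It would dismiss her increase as carry-over, which arises when precursors have lived in a knockout animal and been conditioned there.

**Where did her cells lose the gene?** They lost it in the dish. Both halves came from the same normal mouse, so their histories match.

**How should she proceed?** She should calculate treated minus untreated counts for each mouse, subtract the mean wild-type difference, and report the average with its confidence interval. A clear increase supports action within the lineage.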